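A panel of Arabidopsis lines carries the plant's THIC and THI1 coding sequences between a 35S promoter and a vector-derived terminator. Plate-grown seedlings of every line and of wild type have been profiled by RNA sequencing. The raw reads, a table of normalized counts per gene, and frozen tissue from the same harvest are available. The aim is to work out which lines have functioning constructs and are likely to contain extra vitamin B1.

A read from a shared coding sequence looks the same whether it came from the native gene or the transgene. For either gene, the normalized coding-region count is therefore T = N + G, where N is the native contribution and G is the transgenic one.

Wild type has only its native level, W, so the observed fold change is R = N/W + G/W. Treating R − 1 as transgene output assumes that N still equals W.

That assumption can fail when the constructs work. THIC and THI1 supply the two halves of thiamin, so together they can boost the pathway. Thiamin pyrophosphate (TPP) represses native THIC through a riboswitch, and native THI1 apparently falls too, without one. Whenever G roughly equals W − N, R is near 1. The same ratio can thus describe a silent construct or a line with over tenfold more free thiamin.

One equation cannot fix two unknowns, so G needs its own measurement. Add the construct transcripts to the reference, remap, and count only reads covering transcribed sequence unique to each construct. Normalize for library size and verify that wild type has none. Where coverage is poor, use construct-specific RT-qPCR.

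Because G is zero in wild type, divide instead by its value in a weak, confirmed overexpressor. This ratio and R have different denominators and cannot be subtracted. Follow N through reads in native-only untranslated regions. That check matters because the evidence for repression is limited and indirect.

Expression does not guarantee product, so measure each vitamer by LC–MS/MS. In moles, total B1 = free thiamin + thiamin monophosphate + TPP, which should match the thiamin in a phosphatase-treated half of the extract. Free thiamin starts at a few percent of this sum, so a tenfold rise alone adds only about a quarter. Report both quantities.

It follows that lines should be chosen on G and the vitamers. Silencing is indicated when G is undetectable and metabolites resemble wild type.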